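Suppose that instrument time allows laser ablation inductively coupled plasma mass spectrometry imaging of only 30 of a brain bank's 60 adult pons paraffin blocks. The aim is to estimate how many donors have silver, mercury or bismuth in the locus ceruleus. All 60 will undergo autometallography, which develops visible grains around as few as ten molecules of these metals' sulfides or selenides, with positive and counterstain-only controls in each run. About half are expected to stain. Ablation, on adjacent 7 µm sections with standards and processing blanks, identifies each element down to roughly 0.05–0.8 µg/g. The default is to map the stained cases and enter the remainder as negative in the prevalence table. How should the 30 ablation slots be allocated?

I need a count across all 60 donors, so the default depends on an unstained section meaning that the metals are absent. If that holds, I would see about 30 stained cases, identify their elements and lose nothing by skipping the rest. A threshold of ten molecules makes this tempting, since it sounds far more sensitive than ablation.

But that threshold applies to sulfide or selenide clusters. Metal bound to protein thiols, or present as methylmercury, need not nucleate grains, whereas ablation detects the element regardless of its chemical form. A donor could therefore exceed the ablation limit and still not stain. Would the controls tell me? The positive control shows that development worked, and the counterstain-only control helps distinguish grains from pigment. Neither reveals metal in an unreactive form, and I have nothing establishing how common that is in these blocks.

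The disagreement could also run the other way, because a few stained neurons might hold too little metal for ablation, or be absent from the adjacent section. So I cannot spend every slot on unstained cases and assume that the stained ones would be confirmed. I also need stained cases to learn which elements they contain.

Both groups need sampling, and with similar sizes and unknown positive rates, an even split is sensible. A token handful would say little, since even zero positives among 15 unstained cases leaves room for several among the other 15.

I will randomly select 15 stained and 15 unstained blocks, adjusting proportionally if staining divides the bank unevenly. I will then multiply each group's ablation-positive fraction by its size and add the results, reporting the estimated number of donors above the ablation detection limits with a confidence interval.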